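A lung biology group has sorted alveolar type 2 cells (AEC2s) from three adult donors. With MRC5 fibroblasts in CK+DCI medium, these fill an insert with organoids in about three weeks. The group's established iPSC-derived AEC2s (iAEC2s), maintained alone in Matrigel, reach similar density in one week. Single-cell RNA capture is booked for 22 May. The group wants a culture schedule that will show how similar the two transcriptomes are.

Most people would first give both populations MRC5 for three weeks. However, measured expression reflects origin plus response to culture, and shared conditions cancel only when responses match.

Here they diverge. MRC5 sustains primary cells, whereas iAEC2s lose SFTPC within a week and some become KRT17-positive transitional cells. It follows that the benchmark iAEC2s must stay feeder-free.

Growth rates also diverge, so set plating date = capture date − time to confluence. That gives 1 May for primary cocultures and 15 May for iAEC2s. Feeders and duration remain confounded with origin. Because the evidence is narrow, pilot a week of coculture, measuring both markers.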